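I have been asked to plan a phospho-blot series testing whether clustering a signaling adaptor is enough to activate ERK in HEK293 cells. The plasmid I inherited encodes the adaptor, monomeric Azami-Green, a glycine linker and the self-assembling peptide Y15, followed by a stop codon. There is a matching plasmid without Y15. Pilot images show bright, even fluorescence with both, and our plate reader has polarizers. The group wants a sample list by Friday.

A negative blot will mean little unless the adaptor really clusters, and this plasmid puts that in doubt. Y15 can assemble poorly when it is the very end of the protein. I could report that clustering does nothing without ever having produced it, so the construct comes first.

1. I will reclone as start, Y15, short glycine linker, adaptor, fluorophore, stop. If the adaptor needs its N-terminus free, I will keep the present order and insert HA between Y15 and the stop. All fifteen residues stay, since shorter tags assemble less readily.
2. I will compare both designs with the inherited one at matched expression. The placement evidence is narrow and comes from superfolder GFP (sfGFP), and other tails may not replace HA.
3. My controls will be the untagged fusion and one with a central proline disrupting the tag's β-strand.
4. I will subtract untransfected-cell background from the parallel and perpendicular intensities, then calculate anisotropy as r = (I∥ − G·I⊥)/(I∥ + 2G·I⊥), with G correcting detector bias. Energy transfer between packed fluorophores lowers r, by about half for a good sfGFP fusion.
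5. I will read the images alongside r. Puncta appear to need a cargo that oligomerizes itself, so the even pilot fluorescence settles nothing. A diffuse signal with low r suggests unresolved clusters, while unchanged r sends me back to tag position and expression.
6. I will confirm association by co-precipitating two differently labeled fusions.

If the group needs visible granules, I can co-express tagged tetrameric Azami-Green as a scaffold for the tagged adaptor. I will leave out any switch-off time course, because these assemblies are solid-like.

Friday's list will contain untransfected cells, both controls, the validated fusion and a growth-factor-treated positive control, with blotting scheduled after the assembly checks.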